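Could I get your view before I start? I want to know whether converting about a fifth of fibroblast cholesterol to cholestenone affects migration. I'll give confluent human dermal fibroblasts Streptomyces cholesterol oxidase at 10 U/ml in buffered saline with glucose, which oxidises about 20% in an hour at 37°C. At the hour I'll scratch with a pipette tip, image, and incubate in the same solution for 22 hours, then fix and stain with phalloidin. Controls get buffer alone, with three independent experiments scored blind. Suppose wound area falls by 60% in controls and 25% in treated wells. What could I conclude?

Cholesterol oxidase converts accessible membrane cholesterol to cholestenone, making one hydrogen peroxide for each molecule oxidised, and it carries on while it has substrate and oxygen. Your 20% describes the first hour, but the cells stay in the enzyme for another 22.

Would that extra exposure matter? It would be minor if the enzyme quickly died or ran out of substrate, but it is fairly stable, 10 U/ml is plenty, and cholesterol keeps returning to the surface from inside the cell. I'd expect conversion to go well beyond a fifth, with no serum to replace the cholesterol. Meanwhile, peroxide is being generated at the membrane of cells in saline and glucose, with little to protect them. Either cholesterol loss or oxidative stress could slow closure, and the buffer controls experience neither.

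So 25% against 60% would show that continuous oxidase treatment impairs wound closure. You couldn't attribute that to cholestenone, or to 20% conversion.

I'd treat for the hour with catalase present, wash thoroughly, then scratch and follow both groups in enzyme-free, serum-free medium. Measure sterols at the start and end to see what conversion the cells really experience, and check viability. Then add two comparisons: cyclodextrin removal of about a fifth of the cholesterol, and direct loading of cholestenone. If the washed cells still migrate slowly, and loading reproduces that while depletion doesn't, you have a good case for cholestenone itself.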